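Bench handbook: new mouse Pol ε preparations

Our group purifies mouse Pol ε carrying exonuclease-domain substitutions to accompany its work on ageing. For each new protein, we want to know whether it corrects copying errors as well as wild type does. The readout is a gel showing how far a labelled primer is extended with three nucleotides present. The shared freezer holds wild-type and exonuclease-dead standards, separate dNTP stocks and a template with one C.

The usual shortcut is to drop dGTP and trust the C template, but that can hide a defect. Human wild-type Pol ε crosses C, largely by inserting A, about as freely as its exonuclease-dead counterpart. Results elsewhere are mixed and mouse enzyme may differ, so pilot the standards first.

1. **Add templates with a unique A, G or T, and omit each one's partner.** These are the likeliest to expose lost proofreading. Compare all four and keep those that separate the standards.
2. **Use 200 µM of each remaining dNTP.** Physiological levels can erase the difference.
3. **Match activities with four dNTPs, and add DNA in several-hundredfold excess.** This keeps comparisons fair and limits rebinding.
4. **Sample at minutes one through four at 37 °C.** Average 100 × full-length / (full-length + stalled) only if it stays flat, because a climb suggests repeated attempts at stalled products.
5. **If wild-type bypass is high, test mismatched-primer excision without dNTPs.** Read-through alone cannot show that the exonuclease has failed.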